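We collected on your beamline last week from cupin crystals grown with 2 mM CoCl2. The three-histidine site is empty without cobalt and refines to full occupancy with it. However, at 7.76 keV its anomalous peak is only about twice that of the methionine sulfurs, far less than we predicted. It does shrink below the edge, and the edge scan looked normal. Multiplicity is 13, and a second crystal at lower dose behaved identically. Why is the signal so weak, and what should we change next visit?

The site probably holds mostly another metal, likely zinc or nickel, even though it needs cobalt to fill. The source could be your cobalt stock, other reagents, labware or the protein. Full cobalt should give roughly six to seven times sulfur's signal, so yours suggests about 20%, assuming similar B factors. The drop below the edge confirms some cobalt, but free cobalt in the solvent can dominate the scan.

Next visit, take a fluorescence spectrum of a back-soaked crystal at 12.7 keV. Then collect either side of the candidate edges, at 8.40 and 8.28 keV for nickel and 9.70 and 9.60 keV for zinc, and see where the site's peak jumps. Repeat the cobalt pair on that crystal, and report a mixed site if more than one edge shows a jump.

Beforehand, check the stock and protein by ICP-MS, and regrow with high-purity CoCl2 and Chelex-treated buffers. Strip the protein with EDTA and dialyse first, especially after nickel purification. Bring both old and new crystals.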